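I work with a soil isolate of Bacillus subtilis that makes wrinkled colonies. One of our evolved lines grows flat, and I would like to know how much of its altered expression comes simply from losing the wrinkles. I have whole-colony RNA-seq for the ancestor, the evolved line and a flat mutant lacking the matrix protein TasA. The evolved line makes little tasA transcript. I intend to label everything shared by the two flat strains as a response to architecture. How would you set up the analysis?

Add other flat controls before assigning that label. Removing a structural protein can change expression by routes unrelated to shape. In yeast, deleting the adhesin gene FLO11 can alter many genes, including its own regulators, while smoothness itself changes very little. Both your flat strains are short of TasA, which could likewise explain their overlap. The yeast evidence is narrow, so test the analogy as follows.

1. Delete other structural or matrix genes in the ancestor, keeping two independent isolates of each. Look for equally flat mutants that largely retain tasA expression.
2. Sequence them alongside your three strains, and calculate log2 fold changes against the ancestor.
3. Use the flat mutant with the smallest response as your best estimate of the architecture effect. Anything caused by flatness should appear even there, although it may have side effects too.
4. Plot each control against the evolved line, comparing magnitudes among the strongest responders.

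Changes of similar size in every flat strain are candidate architecture effects. Those shared only with the tasA deletion are consistent with a response to reduced TasA.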